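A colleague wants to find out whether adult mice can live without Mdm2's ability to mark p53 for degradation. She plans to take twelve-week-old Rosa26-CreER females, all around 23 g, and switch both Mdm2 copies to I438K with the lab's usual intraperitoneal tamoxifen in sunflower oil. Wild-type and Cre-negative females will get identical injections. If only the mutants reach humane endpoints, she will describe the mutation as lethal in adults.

She should induce subcutaneously, with 3 mg of tamoxifen on day 1 and 2 mg daily on days 2–4. Her present plan will make a survivable mutation look lethal. These mutants develop gut damage and lose weight to humane endpoints after intraperitoneal dosing, whereas the same doses under the skin switch the allele efficiently without that injury. Her controls lack the induced mutation, so their health cannot separate a mutation that kills alone from one that kills together with the procedure. I would approve the plan once every group is moved to subcutaneous injection.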